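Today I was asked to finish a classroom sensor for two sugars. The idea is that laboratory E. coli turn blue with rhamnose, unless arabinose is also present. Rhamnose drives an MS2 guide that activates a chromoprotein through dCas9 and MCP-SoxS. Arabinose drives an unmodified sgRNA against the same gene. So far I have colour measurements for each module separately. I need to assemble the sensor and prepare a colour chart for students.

I can't draw the chart from separate modules, because together they must split one supply of dCas9. Unmodified sgRNA is thought to grab it more effectively, and even a trickle from the uninduced promoter could leave my positive samples nearly white. More dCas9 would probably help only partly and could harm the cells.

My priority is therefore to make the two guides identical apart from their spacers, using b2 with a single 3′ MS2 hairpin. The activator goes roughly 81 bases upstream of the transcription start. The blocker goes inside the transcribed region, where it should silence the gene even while carrying SoxS. I'll also want modest guide levels, little leak and enough MCP-SoxS to go around.

The binding advantage is an inference, and reports from elsewhere conflict, so I'll test before printing anything. I'll run no sugar, each sugar and both, expecting strong blue only with rhamnose alone. Then I'll repeat with the blocker's site removed. Fading with arabinose would suggest I need less blocker. Better colour without arabinose, once the site is gone, would point to leak.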